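An enzymologist would expect an anaerobic chamber's few percent of hydrogen to reveal every active hydrogenase on a gel. Yet even a major complex can stay invisible until stained under pure hydrogen, probably because some forms need more.

Likewise, yeast with partly restored wall chitin can seem unaffected by calcofluor, a dye that inhibits chitin-rich cells. Buffered synthetic medium exposes their sensitivity, possibly by increasing chitin. Both routine tests overlook modest responders.

**Exercise**

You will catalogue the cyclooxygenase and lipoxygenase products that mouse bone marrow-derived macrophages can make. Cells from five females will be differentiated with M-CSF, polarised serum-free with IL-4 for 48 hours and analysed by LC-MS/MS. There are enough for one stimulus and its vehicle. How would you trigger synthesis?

**Solution**

One challenge will define the whole repertoire, so anything it barely provokes will be scored absent. The customary ionophore A23187 (2.5 µM, 15 minutes), effective in human macrophages, resembles the chamber gas, and minor mediators resemble the partly restored yeast. Your catalogue could be too short.

As with yeast, change the conditions. Ionophore can act weakly in these macrophages, and sterile-filtered *Staphylococcus aureus*-conditioned medium can elicit substantially more COX and 5-, 12- and 15-LOX products, for unsettled reasons. Apply 1% v/v for 3 hours at 37 °C in calcium-containing PBS. Because findings differ among laboratories, confirm induction against 1% uninoculated broth, and titrate dose and time if it is weak.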